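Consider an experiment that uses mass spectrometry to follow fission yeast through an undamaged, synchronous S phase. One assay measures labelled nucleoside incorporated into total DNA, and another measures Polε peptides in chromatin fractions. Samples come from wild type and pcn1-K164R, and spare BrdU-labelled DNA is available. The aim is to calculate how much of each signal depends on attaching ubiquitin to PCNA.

The usual calculation subtracts mutant from wild type, which merges several causes. Let U be the defect from lost ubiquitylation, A the substitution's other effects, and R the other effects of deleting the ligase Rad18. Assuming additivity:

- K164R gives U + A.
- rad18Δ gives U + R.
- The double mutant gives U + A + R.

The first equation alone cannot yield U. A defect equal in all three implies A = R = 0, so require a shared phenotype that the double mutant does not worsen. Add pli1Δ to test whether A includes lost SUMOylation, although redundancy remains possible.

Bulk progression, scored apart from entry, is nearly normal in rad18Δ, and neither deletion detectably lowers bound Polε. Thus A probably dominates both signals, reflecting partly defective PCNA.

Totals also conceal local delays. BrdU sequencing enrichment measures a region's share of synthesis, so multiply it by the genome fraction replicated and divide by its fully replicated value. At matched progress, expect late regions to lag in rad18Δ, which also has less loaded PCNA and more single-stranded gaps. Laboratories disagree, so measure all five genotypes yourself.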